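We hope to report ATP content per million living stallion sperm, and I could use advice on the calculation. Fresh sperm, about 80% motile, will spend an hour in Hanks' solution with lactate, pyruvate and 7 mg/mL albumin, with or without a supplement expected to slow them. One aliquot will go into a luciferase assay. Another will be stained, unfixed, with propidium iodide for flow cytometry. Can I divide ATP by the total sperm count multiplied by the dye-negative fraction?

A cytometer's live fraction comes from the events accepted as single cells. For highly motile stallion sperm in your medium, live propidium iodide staining puts that fraction about 20–30 percentage points below motility, probably because swimmers clump and are excluded. Your control denominator would be too small, inflating ATP per living cell, and a slowed sample need not share that error.

First measure motility and viability together on a vigorous control. Every swimmer is alive, so if viability is clearly lower, change the preparation for both groups.

Stain one million sperm in 1 mL of Dulbecco's phosphate-buffered saline containing calcium and magnesium with 1 µL of LIVE/DEAD fixable red dye for 30 minutes in darkness. Fix in 2% paraformaldehyde and wash. Treat with 200 µL of 1% Triton X for 10 minutes, wash, and disperse in Accumax dissociation solution. Count dim cells as living.

This leaves a deficit of a few points at most. Recheck against motility, then divide ATP by the total count multiplied by this new live fraction.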